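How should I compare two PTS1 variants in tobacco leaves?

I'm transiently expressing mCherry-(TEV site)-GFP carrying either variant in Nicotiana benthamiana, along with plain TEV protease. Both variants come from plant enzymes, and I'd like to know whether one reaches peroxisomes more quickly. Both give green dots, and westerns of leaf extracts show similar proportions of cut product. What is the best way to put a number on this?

Most people would start with densitometry, but that assumes cutting ends at import. Peroxisomes import proteins with partners attached, so TEV probably accompanies your reporter and cleaves inside. Similar bands could mask even a tenfold difference in import before cleavage.

Measure where mCherry lands instead, because it remains cytosolic only if cut first. With matched expression and a protease dose that leaves both pools visible, divide background-subtracted mCherry brightness in GFP dots by that in the cytosol. Higher means faster import. The evidence is indirect and from yeast, so check your leaves: extensive cleavage with mostly punctate mCherry points to cutting inside.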